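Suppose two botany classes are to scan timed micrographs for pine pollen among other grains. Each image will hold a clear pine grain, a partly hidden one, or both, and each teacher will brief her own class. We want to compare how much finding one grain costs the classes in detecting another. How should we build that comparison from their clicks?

Separate briefings may leave only one class expecting pine pollen in every image. Let E and H be lone hit rates for clear and hidden grains. Independent detection predicts pairs at E × H, so with observed pair accuracy B, the shortfall is S = E × H − B. Raising H by d therefore adds E × d to S while B stays unchanged.

In timed T-among-L search without feedback or empty displays, students promised a target show such a raised baseline, probably owing to wording. For pollen, this is a risk to check. Use one briefing, report it, and compare E, H and B before interpreting S.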